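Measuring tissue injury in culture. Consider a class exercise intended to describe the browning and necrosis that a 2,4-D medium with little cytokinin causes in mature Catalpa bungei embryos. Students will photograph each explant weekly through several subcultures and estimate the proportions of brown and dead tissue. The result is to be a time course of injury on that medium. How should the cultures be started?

The customary 2,4-D medium has a serious flaw for anyone regenerating plants from these embryos: it produces only brown callus, which dies over repeated passages. That purpose calls for MS with 1.5 mg/L benzyladenine and 0.2 mg/L NAA instead.

Here, however, the injury caused by the 2,4-D medium is the quantity being measured. Substituting another recipe would remove the treatment, and failure to regenerate takes nothing away from the answer. Start the embryos on 2,4-D as planned, keep the subculture interval constant, and record browning and necrosis weekly.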